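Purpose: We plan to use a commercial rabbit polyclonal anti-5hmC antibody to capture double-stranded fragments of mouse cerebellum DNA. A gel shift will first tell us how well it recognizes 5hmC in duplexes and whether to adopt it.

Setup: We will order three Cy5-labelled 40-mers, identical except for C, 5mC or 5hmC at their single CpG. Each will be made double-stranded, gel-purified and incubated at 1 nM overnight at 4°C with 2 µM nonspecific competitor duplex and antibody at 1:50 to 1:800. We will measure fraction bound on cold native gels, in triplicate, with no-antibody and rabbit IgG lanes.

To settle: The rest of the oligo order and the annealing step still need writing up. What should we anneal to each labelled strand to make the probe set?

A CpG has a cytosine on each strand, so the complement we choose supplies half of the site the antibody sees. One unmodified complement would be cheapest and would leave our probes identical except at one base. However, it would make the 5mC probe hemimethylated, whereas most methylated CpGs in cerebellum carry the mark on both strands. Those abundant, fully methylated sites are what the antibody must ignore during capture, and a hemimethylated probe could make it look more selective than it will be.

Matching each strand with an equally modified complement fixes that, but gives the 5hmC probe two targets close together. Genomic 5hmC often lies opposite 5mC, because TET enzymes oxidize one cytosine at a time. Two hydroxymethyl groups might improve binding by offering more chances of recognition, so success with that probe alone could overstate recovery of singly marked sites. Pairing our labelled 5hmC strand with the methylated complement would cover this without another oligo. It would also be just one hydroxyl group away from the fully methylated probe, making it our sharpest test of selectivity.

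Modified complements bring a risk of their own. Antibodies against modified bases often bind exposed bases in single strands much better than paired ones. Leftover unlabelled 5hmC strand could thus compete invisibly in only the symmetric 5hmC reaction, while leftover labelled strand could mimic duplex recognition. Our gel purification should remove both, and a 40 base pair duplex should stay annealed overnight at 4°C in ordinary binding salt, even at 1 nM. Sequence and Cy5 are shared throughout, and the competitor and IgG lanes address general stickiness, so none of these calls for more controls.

Would 5hmC opposite 5mC stand for every singly hydroxymethylated site, though? Some genomic 5hmC faces plain C, and the opposite methyl lies close enough in the major groove to form part of the surface the antibody touches. It might help binding or hinder it. A blank result with the fully methylated probe would not settle this, since a methyl could strengthen recognition of a neighbouring 5hmC without being bound on its own. We could then adopt an antibody that misses a whole class of sites, and checking needs only one more annealing reaction.

We will order three unlabelled complements carrying C, 5mC or 5hmC and make five duplexes. The labelled 5hmC strand gets each complement separately, while the labelled C and 5mC strands get their matching complements as controls. After slow cooling from 95°C and gel purification, we will titrate them side by side. If binding to 5hmC differs between the C and 5mC partners, we should expect capture to be biased by the opposite strand.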